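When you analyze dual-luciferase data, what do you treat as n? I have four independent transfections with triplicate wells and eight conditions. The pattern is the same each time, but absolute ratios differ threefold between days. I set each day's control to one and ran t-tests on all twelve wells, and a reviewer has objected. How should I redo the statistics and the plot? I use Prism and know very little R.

Your n is four, because triplicate wells are technical replicates. Setting each control to one also erases its variance. You can redo everything in Prism:

- Calculate firefly/Renilla for each well, take logs, and average each triplicate, without normalizing to the control.
- Enter these in a Column table with four rows (days) and eight columns (conditions).
- Run repeated-measures one-way ANOVA, matching by row, which absorbs the threefold day effect. Use Dunnett's test against the control, or Šídák's for preselected pairs.
- Back-transform the differences and confidence intervals to report fold changes.

Plot four points per condition on a log axis, colored by day, with the geometric mean. Fold change is fine for display, provided the legend says you tested log ratios from four independent transfections.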